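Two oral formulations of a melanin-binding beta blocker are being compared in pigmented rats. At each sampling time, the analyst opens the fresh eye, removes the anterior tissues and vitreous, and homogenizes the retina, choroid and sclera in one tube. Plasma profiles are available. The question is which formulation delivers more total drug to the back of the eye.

The deciding consideration is whether layers must be reported separately. When retina needs its own value, adhering drug-rich pigment can exaggerate it, and a 90-minute formalin fixation helps the layers come apart cleanly. In this example the entire posterior wall enters one tube. Pigment transferred from one layer to another stays within the sample and cannot change its total, so fixation offers nothing. Continue with fresh tissue, use a solvent that releases the drug from melanin, and compare the formulations by their posterior segment concentration-time curves.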